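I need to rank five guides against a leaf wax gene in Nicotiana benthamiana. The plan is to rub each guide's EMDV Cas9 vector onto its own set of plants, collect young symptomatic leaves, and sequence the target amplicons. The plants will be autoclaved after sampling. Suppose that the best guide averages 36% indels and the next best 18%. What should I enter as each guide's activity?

Two cautions come to mind with this vector, so let me see whether either touches my job.

One concerns tobacco, which is hard to infect by rubbing and can receive the virus through a graft. There, a phytoene desaturase guide gives about threefold more leaf editing when tobacco forms the rootstock. But N. benthamiana takes sap inoculation well, so I have no reason to graft.

The other applies even to ungrafted N. benthamiana. When shoots are grown from infected leaves, the proportion that are edited comes to roughly half the leaf indel frequency. If I wanted plants from the 36% leaves, I would at least double my cultures.

My plants go into the autoclave, however, and nothing gets regenerated. The quantity I want is editing in the leaf, which is exactly what the amplicons measure. Whatever causes the shortfall among shoots, halving would simply understate my result.

I'll inoculate directly in insect-proof containment, sample leaves of matching age, and enter 36% and 18% as they stand.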